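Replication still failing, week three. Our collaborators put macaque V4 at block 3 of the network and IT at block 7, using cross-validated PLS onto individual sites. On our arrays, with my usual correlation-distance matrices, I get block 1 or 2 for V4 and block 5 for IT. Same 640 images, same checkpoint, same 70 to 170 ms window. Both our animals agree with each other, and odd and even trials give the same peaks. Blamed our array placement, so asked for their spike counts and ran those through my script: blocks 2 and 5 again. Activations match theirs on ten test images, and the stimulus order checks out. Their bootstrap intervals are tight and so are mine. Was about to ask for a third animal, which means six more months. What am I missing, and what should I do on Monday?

You are most likely missing the difference between the two analyses. They use PLS and you use RSA, and their spikes give your answer in your script, which points firmly away from the animals and arrays. Hold off on the third monkey.

PLS can reweight features, so it rewards a layer for containing information that predicts the sites. Correlation-distance RSA takes the features as they come, so it is dominated by the directions with most variance. A deeper block can therefore predict best while an earlier one has the more similar geometry. Both peaks can have tight intervals, because bootstrapping says nothing about the choice of method.

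On Monday, ask for their script and run it on their spikes, then on yours, with their folds, component count, feature preprocessing and noise correction. You already have RSA on both datasets, so this completes the comparison. If PLS gives blocks 3 and 7 on both, you have replicated them. If you have to write it yourself, 25 components and ten folds over images is a reasonable start.

If your PLS still peaks early on their spikes, compare what happens after activation extraction, especially spatial pooling, PCA and scaling, which your ten-image check may not cover. Pass one identical feature matrix through both scripts and find the first step where the numbers diverge. Only if their script gives 3 and 7 on their data but not yours would I revisit the recordings, starting by matching site counts and reliability.

To explain the shift, build dissimilarity matrices from the held-out PLS predictions within each fold and compare them with the neural ones. If the peaks move deeper, reweighting accounts for it. Also try RSA after z-scoring each site and feature across images, since a few high-variance units can dominate.

Report both methods with full layer curves. V4 precedes IT in every analysis, so the hierarchy has already replicated.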